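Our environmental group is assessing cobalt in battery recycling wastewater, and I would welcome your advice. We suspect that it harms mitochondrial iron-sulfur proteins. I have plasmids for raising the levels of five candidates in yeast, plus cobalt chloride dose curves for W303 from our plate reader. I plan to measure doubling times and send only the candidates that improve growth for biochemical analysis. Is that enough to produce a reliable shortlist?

Settle the host first, because W303 alone could give you false negatives. Under copper stress, extra ferredoxin helps BY4741, which is defective in the respiratory regulator Hap1, but gives no detectable help when Hap1 works. Spare capacity may explain this. The evidence covers one protein and one metal, so check it for cobalt.

1. Put your likeliest candidate and empty vector into both BY4741 and W303.
2. Titrate cobalt separately for each host until control growth is clearly slowed but continues.
3. Record at least three independent experiments with and without cobalt, and compare rates calculated as ln(2)/doubling time.
4. Screen in whichever host shows protection. Watch for harm too, since extra ferredoxin sensitizes cells to superoxide.

Do not delete antioxidant genes to enlarge the effect, as this can cancel or invert it. Before discarding an important negative, test a partially functional allele at a dose the wild type barely notices. That can expose a target even in W303. Keep your biochemical follow-up, because a protein can improve growth without being damaged itself.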